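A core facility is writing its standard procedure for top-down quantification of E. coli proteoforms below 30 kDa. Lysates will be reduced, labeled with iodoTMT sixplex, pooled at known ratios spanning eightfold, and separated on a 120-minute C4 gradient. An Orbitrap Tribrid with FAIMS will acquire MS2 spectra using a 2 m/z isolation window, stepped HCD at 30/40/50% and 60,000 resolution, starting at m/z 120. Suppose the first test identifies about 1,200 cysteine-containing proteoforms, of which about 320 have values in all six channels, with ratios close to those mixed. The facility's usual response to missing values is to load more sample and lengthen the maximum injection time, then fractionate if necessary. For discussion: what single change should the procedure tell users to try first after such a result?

I have about 1,200 identifications, but only around 27% are fully quantified. Could labeling be at fault? A failed channel or uneven labeling should distort the ratios, and the complete ones match the mixture. That doesn't prove every cysteine reacted, but it gives me no reason to start with the chemistry. Coisolation would tend to fill channels rather than empty them. The scan starts below the reporters at m/z 126 to 131, and 60,000 resolution easily separates them.

Too few ions is more plausible, since the weakest channels of an eightfold series will disappear first. More sample and longer injections should rescue some. Yet these precursors already supplied enough ions for identification, so I should consider whether they are being converted into reporters efficiently.

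The collision energies resemble those used for labeled peptides, but these precursors are intact proteins. They have many more backbone bonds competing for cleavage, with tags only on their often sparse cysteines. At 30/40/50%, I could obtain good sequence fragments while leaving many tags intact on those fragments. That would explain plentiful identifications, missing reporters and accurate ratios wherever the signal suffices. It is an inference, but loading more would leave that low yield untouched, longer injections would cost scans, and fractionation would multiply instrument time.

Could I simply raise the energy throughout? That should release more reporters, but risks breaking informative fragments into small and internal ions, sacrificing identifications. Separate scans would let each measurement have a suitable energy. They also cost cycle time, though one reinjection of the existing pool would show whether the trade pays.

I am fairly confident in the direction, and less so in the best energy. I would have the procedure tell users first to add a dedicated high-energy HCD reporter scan for each precursor, taking about 80% as a trial value, while retaining the existing scan for identification.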